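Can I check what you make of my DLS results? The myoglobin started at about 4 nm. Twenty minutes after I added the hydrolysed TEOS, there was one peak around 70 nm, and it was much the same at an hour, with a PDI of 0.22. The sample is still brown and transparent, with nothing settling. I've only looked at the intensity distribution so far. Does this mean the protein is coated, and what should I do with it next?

It looks like a stable, moderately polydisperse suspension, but it doesn't prove coating. Silica alone can form 70 nm particles, and their scattering would hide plenty of free myoglobin, even in the volume distribution.

Next, spin some through a rinsed 100 kDa filter, alongside untreated myoglobin to confirm that free protein passes. Compare the filtrates at 409 nm. If your sample's colour stays above the membrane, the protein is with the silica. If it stays after a 0.5 M salt wash, entrapment is likelier than adsorption. Run a protein-free DLS blank too.

If capture is good and a suspension suits you, wash the rest into fresh buffer today to limit further growth, refrigerate it without drying, and recheck the size tomorrow. A sharp, unshifted Soret band would suggest the haem pocket is intact.

If you want powder, try 1 mL in 50 mM glycine at pH 7.4. In Tris at pH 7, near-neutral proteins can stall as particles too small for a glass-fibre filter, probably because they attract silica weakly. Glycine may not suit myoglobin, so watch the pH and check the supernatant before scaling up.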